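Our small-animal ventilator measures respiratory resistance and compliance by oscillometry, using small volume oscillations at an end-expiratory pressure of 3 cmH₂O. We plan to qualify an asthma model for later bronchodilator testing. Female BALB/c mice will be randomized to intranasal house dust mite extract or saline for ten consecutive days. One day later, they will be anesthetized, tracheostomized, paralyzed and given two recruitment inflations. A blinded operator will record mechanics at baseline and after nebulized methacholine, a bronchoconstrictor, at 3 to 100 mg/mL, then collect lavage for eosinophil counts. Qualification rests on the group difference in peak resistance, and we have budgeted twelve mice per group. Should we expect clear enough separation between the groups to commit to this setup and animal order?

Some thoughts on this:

Peak resistance comes from fitting pressure and flow at the tracheal cannula, so could anything besides the lungs create or conceal a group difference? Paralysis removes breathing effort, and the cannula and chest wall contribute similarly in both groups. Two recruitment inflations and an end-expiratory pressure of 3 cmH₂O give the animals a common volume history. Might those inflations relax away the response? They precede methacholine, and the small measuring oscillations stretch the muscle too little to abolish constriction.

Is ten days long enough to produce a phenotype? House dust mite extract sensitizes through the airway without added adjuvant, and female BALB/c mice readily develop eosinophilic inflammation and methacholine hyperresponsiveness on this timescale. Established remodeling takes longer, but qualification does not require it. Resistance in a tube varies roughly with the inverse fourth power of radius, so an extra 15 percent narrowing from swelling, mucus and contraction nearly doubles it. Measuring one day after the last exposure should catch that inflammation while it is active.

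Could 100 mg/mL push both groups to the same ceiling? Saline animals will certainly respond, but inflamed lungs generally reach a higher maximum because thickened walls and secretions amplify narrowing and closure. The ascending doses also cover the intermediate range, and lavage comes afterward, so it cannot disturb the mechanics.

That leaves the numbers. Twelve mice per group give about 80 percent power for a difference of 1.2 standard deviations. If, for illustration, the treated peak were 70 percent above control and the pooled standard deviation were 40 percent of the control mean, the difference would be 1.75 standard deviations. That remains comfortably detectable even after losing two animals per group, while randomization and blinding protect the comparison.

I am fairly confident that the group means will separate clearly, even if a few individual responses overlap. Commit to the setup and order the twelve mice per group as planned.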